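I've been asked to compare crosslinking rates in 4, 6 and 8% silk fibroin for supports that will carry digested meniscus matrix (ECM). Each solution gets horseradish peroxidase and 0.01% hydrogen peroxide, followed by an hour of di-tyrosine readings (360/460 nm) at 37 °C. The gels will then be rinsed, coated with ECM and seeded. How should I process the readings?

A reaction followed by light in a tissue-based material makes me wonder whether the background will hold still. If another ingredient shares the channel and dims, I'll underestimate the product. Meniscus ECM does that for roughly ten minutes after meeting peroxidase and peroxide, which defeats a starting baseline.

But it has to be in the well while I'm measuring, and mine goes on after the last reading. These traces will come from silk alone.

Ordinary subtraction will do, then. I'll read just before adding peroxide, immediately afterward and at least every five minutes. Provided dilution is negligible, I'll subtract each well's pre-peroxide value and compare the rises across the three concentrations.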